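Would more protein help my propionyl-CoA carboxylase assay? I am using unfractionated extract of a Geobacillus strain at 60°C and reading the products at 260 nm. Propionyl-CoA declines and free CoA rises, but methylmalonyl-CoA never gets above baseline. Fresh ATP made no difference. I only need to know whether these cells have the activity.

Switch to ¹³C-bicarbonate and look for labeled free methylmalonate. At 60°C your extract may strip CoA from the product as fast as it forms, and extra protein could accelerate that too. The acid is invisible at 260 nm and need never become succinate.

Stop samples across ten minutes, evaporate under nitrogen without hot acid, and silylate with MTBSTFA for GC-MS. At methylmalonate's retention time, checked against succinate, record m/z 289 and 290. Correct 290 for natural isotopes with unlabeled standard. A growing excess that requires both ATP and propionyl-CoA means yes.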